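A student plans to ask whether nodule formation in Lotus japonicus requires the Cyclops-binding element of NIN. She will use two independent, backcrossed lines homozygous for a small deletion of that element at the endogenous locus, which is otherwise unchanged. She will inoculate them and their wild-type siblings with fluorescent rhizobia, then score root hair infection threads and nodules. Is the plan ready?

Model answer: Removing one motif to judge its importance can exaggerate its role when the surrounding control sequence has also been cut back, probably because backup is lost. In NIN transgenes, nodules require this element with a 1-kb enhancer, yet form without it when 5 kb is kept.

That distortion needs a truncated enhancer, and her lines have none. The cytokinin element remains in the chromosome with all its flanks and its natural position, so the phenotype reflects the motif's role in the complete locus. She should run the experiment as planned, comparing threads and nodules in each line with those of its siblings.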